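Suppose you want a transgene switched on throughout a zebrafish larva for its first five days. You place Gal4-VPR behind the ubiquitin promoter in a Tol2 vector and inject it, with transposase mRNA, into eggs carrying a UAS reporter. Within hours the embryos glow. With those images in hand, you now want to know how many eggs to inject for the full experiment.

That early glow comes from freshly injected plasmid. Transposase then integrates the construct, making expression broad and lasting, and embryos tolerate this badly. At 15 pg of Gal4-VPR plasmid, expect essentially no survivors by day five. Most tolerate QF-VPR, which looks similarly bright early on. Since both carry VPR, the blame falls on Gal4's DNA-binding domain, although the mechanism is unknown.

So switch to QF-VPR with a QUAS reporter. If you need Gal4, test far lower doses or an inducible or tissue-specific promoter. The ranking rests on one laboratory's work, so find your own threshold. Try 1, 3, 7.5 and 15 pg with 25 pg of transposase mRNA, using about 100 embryos per condition across three clutches. Include transposase alone and a frameshifted driver with transposase, and score through day five.

Now divide the larvae you need by the fraction of injected embryos that end up healthy and fluorescent, and add a margin. If that fraction approaches zero, redesign. More eggs would buy you only rare survivors that probably express little driver.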